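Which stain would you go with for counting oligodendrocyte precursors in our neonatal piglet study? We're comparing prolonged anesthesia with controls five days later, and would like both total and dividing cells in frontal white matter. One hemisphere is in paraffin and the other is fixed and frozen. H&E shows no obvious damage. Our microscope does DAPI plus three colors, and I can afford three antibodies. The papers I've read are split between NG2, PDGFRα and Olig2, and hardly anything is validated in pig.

I'd use PDGFRα as the OPC marker, with Olig2 and Ki67, on the frozen hemisphere. Count PDGFRα+/Olig2+ cells as total OPCs and the Ki67+ subset as dividing. Olig2 alone includes mature oligodendrocytes, while NG2 is fixation sensitive and also labels pericytes. NG2 may label branched, dividing microglia too, even without obvious damage, whereas this panel excludes them.

- Choose goat polyclonal anti-human PDGFRα, since a polyclonal has better odds of recognizing pig.
- Rabbit anti-Olig2 confirms lineage, and the target is well conserved.
- Mouse anti-Ki67, clone MIB-1, is widely used in pig.

Pilot on 30 to 40 µm control sections, with and without citrate retrieval (pH 6, 80°C, 30 minutes), using cross-adsorbed donkey secondaries. Look for small, branched PDGFRα+ cells with Olig2+ nuclei, and use the subventricular zone as your Ki67 positive control. Count blind at matched levels, with piglet as your n.

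PDGFRα is the likeliest to fail, so ask for a trial size. If it does, Olig2/Ki67 works on either hemisphere, including paraffin with retrieval. The double positives are a good measure of dividing precursors, but report the total as oligodendrocyte lineage cells.

Normal H&E doesn't exclude earlier cell loss, so more division at five days could be a rebound.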